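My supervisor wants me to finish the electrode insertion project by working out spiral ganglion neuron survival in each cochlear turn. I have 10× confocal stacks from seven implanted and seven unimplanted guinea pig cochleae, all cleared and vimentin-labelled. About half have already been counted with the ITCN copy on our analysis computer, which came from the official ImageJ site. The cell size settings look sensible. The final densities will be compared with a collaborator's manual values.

Simply carrying on with the remaining stacks would be risky. ITCN comes in two versions, and this one reportedly lacks a threshold setting and operates at 0.0. Weak bright spots probably get accepted as neurons, and totals come out near 1.6 times a hand count despite sensible size settings. Our ears would look far better populated than our collaborator's. I will work in this order.

1. I will inspect the plug-in window and assume 0.0 if it has no threshold field.
2. I will get the version from the Center for Bio-Image Informatics at UC Santa Barbara and enter 0.1. This is the change that matters most.
3. I will start from a 17 µm cell diameter and an 8.5 pixel minimum distance, adapting the pixel values to our images.
4. I will trace Rosenthal's canal in about five mid-modiolar sections per region, skip those in the electrode's shadow, and count everything, including the finished half.
5. If any old counts cannot be redone, I will estimate the count at 0.1 as 0.63 × the count at 0.0, so a mean of 140 becomes about 88. The new counts must never get this multiplier.
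6. I will have a labmate count a subset of the same outlines from every turn, blind. The manual total divided by the automated total gives our own factor, calculated separately for old and new counts. I trust that more than 0.63, which has little evidence behind it and is unreliable for single sections.
7. Because my question is regional, I will calibrate each turn separately. The factor for 0.0 counts can vary from about a half to about 0.7, enough to distort a pattern of loss.
8. I will compute density as 10,000 × count / area in µm². Unimplanted ears should average near 20, and a mean over 30 sends me back to the threshold.
9. I will record the software source, threshold and corrections before sharing anything.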